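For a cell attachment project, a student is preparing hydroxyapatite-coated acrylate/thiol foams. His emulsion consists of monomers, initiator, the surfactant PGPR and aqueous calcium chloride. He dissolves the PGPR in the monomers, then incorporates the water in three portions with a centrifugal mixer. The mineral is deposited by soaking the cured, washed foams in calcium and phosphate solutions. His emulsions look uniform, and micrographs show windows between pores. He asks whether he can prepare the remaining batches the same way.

**1. When does the moment of surfactant addition need special care?**

It matters when hydrophobized particles and a little surfactant stabilize an emulsion together. Premixing them can keep a stable emulsion from forming, whereas supplying surfactant after all the water can leave closed pores. In that case, the surfactant is diluted in monomer and added just before the last water portion. The mixture is also shaken, because centrifugal mixing may fail with particles. Laboratories have had uneven success with this sequence, so anyone adopting it should compare the three timings at a fixed dose.

**2. Does that concern apply to these foams?**

It does not, because the mineral arrives after curing. During emulsification, there are no particles whose wetting PGPR could change and no particle shells to keep it from the droplets.

**3. How should he proceed?**

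He should keep dissolving PGPR in the monomers first and using the centrifugal mixer, both of which suit a surfactant-only emulsion. Routine imaging after mineral deposition will show whether the windows remain clear.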